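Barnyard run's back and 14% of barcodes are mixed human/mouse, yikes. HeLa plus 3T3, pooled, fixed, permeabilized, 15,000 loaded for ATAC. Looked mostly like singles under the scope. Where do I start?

Start by plotting human against mouse counts per barcode, separately for nuclear and mitochondrial fragments. On 10x, that loading should give only about 4% mixed.

My first bet is leaked DNA from processing the lines together, which shows as a small wrong-species share in most cells, often mainly mitochondrial. Fix and permeabilize separately, use fresh 1% formaldehyde for ten minutes, limit lysis to three minutes, add a wash, and pool just before loading.

A distinct mixed cloud with roughly double the nuclear fragments means doublets, which "mostly singles" still allows. Filter at 40 µm, recount, and load about 8,000.

If mixed barcodes have few fragments, just tighten your cell calling. Should the repeat still look mixed, start from cultures above 90% viability and sort singlets after fixing.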